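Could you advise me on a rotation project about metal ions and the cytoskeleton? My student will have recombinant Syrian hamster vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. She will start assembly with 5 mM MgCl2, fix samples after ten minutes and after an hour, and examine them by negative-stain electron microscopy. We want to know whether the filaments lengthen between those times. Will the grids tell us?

How well a negative-stain grid represents vimentin assembly depends on the salt that induced it. The troublesome one is zinc. In low-salt buffer, it makes hamster vimentin associate in solution and form long, thick fibres on glass, while grids show only scarce, heterogeneous material. Zinc samples are therefore assessed by light microscopy and pelleting.

Your student is adding MgCl2. Magnesium produces regular filaments that electron microscopy shows well, so grids are the right readout for her question.

Have her start one reaction, withdraw a portion at each time and fix it. She should adsorb each sample to a grid, then wash, stain and dry it by your usual procedure. At the microscope, she should choose a magnification at which filaments can be followed from end to end and photograph fields across several grid squares. Tracing those filaments gives a length distribution for each time, and a shift towards longer filaments indicates elongation.

Book the electron microscope and have her compare the ten-minute and one-hour grids as planned.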